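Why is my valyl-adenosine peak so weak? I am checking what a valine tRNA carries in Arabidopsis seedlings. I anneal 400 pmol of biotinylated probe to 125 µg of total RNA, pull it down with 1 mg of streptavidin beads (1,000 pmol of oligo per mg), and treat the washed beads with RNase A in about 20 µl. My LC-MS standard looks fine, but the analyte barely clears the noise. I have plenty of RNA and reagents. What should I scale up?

**Best answer:** Your peak reflects two things, capture of the tRNA and release of product from the pellet. Once the probe is covered, further beads do little for the first and can badly hurt the second. At your volume, a twofold excess can cost more than half the signal. Poorer digestion is the suspected reason, though product may also stick or become trapped.

So scale the beads down and the RNA up. Extra probe is a less dependable way to gain signal.

1. Work out bead mass as 1.25 × pmol of probe ÷ capacity in pmol/mg. Yours is 0.5 mg, half of what you use now.
2. Raise the RNA to 250 µg, expecting a useful but possibly less than proportional gain. Anneal it to the probe in 500 µl of 2× SSC, pH 4.8, at 50°C for one hour.
3. Let it cool, bind it to the beads, and wash in the annealing buffer.
4. Take the pellet up in 10 µl of buffer plus 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, quench with 2.2 µl of 50% trichloroacetic acid.
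5. Centrifuge, remove a set aliquot, and add a set amount of internal standard. Measure the remaining supernatant to get the total, as wash carryover varies.
6. Report (combined 2′ and 3′ peak areas ÷ standard area) × (total supernatant volume ÷ aliquot volume). This corrects for dilution but will not undo the loss from excess beads.

The evidence covers few conditions, and your beads may behave differently. Run triplicates at 0.25, 0.5 and 1 mg from a single extract, and adopt the lowest mass with close to the top signal. Confirm that omitting RNase or using an unrelated probe gives no product. Then lock in both bead mass and RNA input, or recovery differences will look like charging differences.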